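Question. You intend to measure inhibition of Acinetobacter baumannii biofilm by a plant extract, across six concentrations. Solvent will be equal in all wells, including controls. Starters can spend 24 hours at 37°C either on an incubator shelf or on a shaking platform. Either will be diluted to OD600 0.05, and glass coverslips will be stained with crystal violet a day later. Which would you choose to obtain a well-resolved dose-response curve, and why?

Model answer. Solvent effects might seem the main threat, but every well receives the same amount.

The options differ solely in a stage that ends before the assay, which makes them look interchangeable. However, organisms acclimate to their surroundings, and that acclimation takes time to fade. Cereal leaves illustrate this: put through the same laboratory freeze, those that have lived through weeks of frost predict the plant's hardiness better than newly hardened ones, possibly because their membranes have changed.

Here the conditioning takes place in the starter, and dilution corrects only cell density. The less favourable starter will lower the untreated signal and squeeze six concentrations into a narrow range, so partial inhibition could be scored as none.

I would choose the shelf. Static starters of A. baumannii are known to give much more 24-hour biofilm on glass than shaken starters at the same OD. Quorum sensing is the likely explanation, although it has not been tested directly. I would leave a fresh colony in low-salt LB undisturbed for the 24 hours, mix at harvest, and dilute straight to 0.05. Every concentration and control would receive that inoculum, and I would report the vessel, volume, age and absence of shaking.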